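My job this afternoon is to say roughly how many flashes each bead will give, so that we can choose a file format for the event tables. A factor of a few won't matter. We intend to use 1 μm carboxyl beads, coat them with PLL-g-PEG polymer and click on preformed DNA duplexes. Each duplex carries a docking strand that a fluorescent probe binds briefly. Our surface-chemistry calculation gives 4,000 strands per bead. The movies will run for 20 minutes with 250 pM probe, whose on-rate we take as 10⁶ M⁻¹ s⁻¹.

The number of flashes scales with the number of sites the probe can reach. At low occupancy, E ≈ N × k_on × c × t, where N is sites per bead, k_on is the on-rate, c is probe concentration and t is duration. So I only need to decide whether 4,000 is a reasonable N.

When would I distrust a number on paper? On Dynabeads MyOne Streptavidin C1, saturated with biotinylated linker and then hybridized with docking strands, counting flashes gives about a thousandth of the nominal capacity. For those beads I would measure events and fit N by simulation before predicting anything.

Ours, though, will have preformed duplexes clicked onto PLL-g-PEG on carboxyl beads. On that preparation, counts roughly agree with the surface-chemistry estimate. They differ between beads and rise with the DNA concentration used for loading, but I have only been asked for the scale.

Each site should give 10⁶ × 2.5 × 10⁻¹⁰ × 1,200 = 0.3 events, making about 1,200 per bead. I'll plan the tables around a thousand or so events per bead and send that figure today.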